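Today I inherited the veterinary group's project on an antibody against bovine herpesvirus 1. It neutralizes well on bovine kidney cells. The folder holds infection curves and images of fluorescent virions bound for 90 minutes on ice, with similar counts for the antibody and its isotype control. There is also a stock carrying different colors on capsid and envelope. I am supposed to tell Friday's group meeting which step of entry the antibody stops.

My first impulse is to say "after attachment," but those images cannot support that. This virus first catches on heparan sulfate, and chilled cells may reveal little else. If the antibody prevents the firmer grip that follows, I could lose half the particles at 37°C and never see it on ice.

So I need a warm arm. I'll give virus two hours at 37°C with buffer, isotype or neutralizing antibody, then use each mixture for cold binding, warm binding and infection. Warm cells get 20 minutes with virus, then 100 minutes in medium with the same treatment before fixation. I'll skip protease, since both surface and internal particles belong in the total.

I want two separate ratios against control: A for particles per cell, and P for the fraction of capsids without envelope. Only normal A with low P would let me blame penetration alone.

This concern has little evidence behind it and may not apply here. If A drops, early samples will help check for degradation. Until then, my slide says that cold binding was not reduced and stable attachment remains untested.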